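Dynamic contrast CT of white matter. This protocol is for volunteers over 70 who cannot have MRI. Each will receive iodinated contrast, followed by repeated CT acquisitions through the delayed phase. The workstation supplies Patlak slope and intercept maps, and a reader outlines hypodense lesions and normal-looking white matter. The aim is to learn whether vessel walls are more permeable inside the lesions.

1. Export both the slope (PS) and fractional plasma volume (vp) for each region. When leakage is slow relative to flow, PS approximates permeability times vessel surface per tissue volume, so slopes alone cannot rank the walls.
2. Choose reference tissue at a similar depth between cortex and ventricles, since both measures can vary with position.
3. Plot both by region to check their directions. They often rise together in contrast-enhanced MRI of older brains, but labs' results differ, and that pattern isn't established for CT.
4. Fit PS ~ region + (1 | volunteer), then the same model with vp added. Retain the volunteer term, because losing the pairing can itself remove significance.
5. Compare the sizes of the two region effects. A material shift means the conclusion depends on adjustment. Neither effect isolates permeability, because vp is a volume and wider vessels hold more plasma per unit surface.
6. By default, tabulate vp with both effects. Unless you have a separate surface estimate, write up a higher slope as more iodine leakage per volume of tissue.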